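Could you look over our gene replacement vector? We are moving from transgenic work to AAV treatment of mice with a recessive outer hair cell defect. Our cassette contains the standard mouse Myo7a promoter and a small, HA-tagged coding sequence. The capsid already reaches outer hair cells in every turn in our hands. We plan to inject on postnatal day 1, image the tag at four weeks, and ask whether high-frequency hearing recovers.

Change the promoter before packaging. High-frequency recovery depends on basal outer hair cells, where this fragment is least likely to work. It tracks the canonical Myo7a isoform, which is abundant in inner hair cells but fades from apex to base in outer hair cells. MYO7A in the basal cells probably comes from a different transcription start. Viral versions give inconsistent outer hair cell expression, so a failed rescue would say little about your gene.

1. Build tagged test vectors with Myo15 or Pou4f3 regulatory elements that fit the packaging limit. Treat both as candidates, since neither is assured of working in your vector.
2. Include a CAG reporter in the same capsid as a delivery control.
3. Inject on day 1, then collect ears when the protein is first needed and at four weeks.
4. Image apex, middle and base with fixed settings. For each hair cell type, record the fraction positive and tag intensity divided by MYO6 intensity, which is normally steady along the cochlea.

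Begin hearing tests once a cassette reliably expresses in basal outer hair cells.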